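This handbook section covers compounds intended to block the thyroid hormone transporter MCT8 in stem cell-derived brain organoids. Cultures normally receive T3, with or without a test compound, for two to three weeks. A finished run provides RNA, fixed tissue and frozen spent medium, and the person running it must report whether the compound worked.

1. Judge inhibition by how much T3 leaves the medium. Do not require lower HR, KLF9 or DIO3, because chronic silychristin (an MCT8 inhibitor) or iopanoic acid (a deiodinase inhibitor) can raise these transcripts above T3 alone.
2. Run vehicle, 20 nM T3, and T3 with 100 µM silychristin or 30 µM iopanoic acid, starting inhibitors 24 hours early. Include organoid-free T3 wells to account for background loss.
3. Sample at one fixed time, 48–72 hours after the last complete medium change, so that wells are comparable.
4. Calculate depletion = 1 − (T3 with organoids / T3 without organoids). Accept runs where the references clearly reduce it, typically by half or more. Lines differ, so pilot your cutoffs.
5. Check size and apoptosis, since tissue loss mimics inhibition.
6. Measure 3,3′-T2 and 3′-T1 by LC-MS/MS to separate mechanisms. With reduced depletion, an unchanged T2 / (T2 + T1) suggests transport inhibition, while a high value suggests deiodinase inhibition.

These patterns rest on one laboratory's high-dose work, so confirm them with both references in each line.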